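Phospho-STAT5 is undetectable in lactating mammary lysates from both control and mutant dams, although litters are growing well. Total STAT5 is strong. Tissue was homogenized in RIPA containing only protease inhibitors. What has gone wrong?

Most likely, STAT5 was dephosphorylated during lysis because the buffer lacked phosphatase inhibitors. Well-grown litters imply active prolactin signaling, and strong total STAT5 shows that the protein survived. Adding inhibitors to the existing lysates won't restore the phosphate.

Start again with snap-frozen tissue, pulverize it cold, and homogenize in ice-cold RIPA with protease inhibitors plus fresh 1 mM activated sodium orthovanadate and 10 mM sodium fluoride, or a commercial cocktail covering tyrosine phosphatases. Vanadate matters most because the site is a tyrosine. Spin at 4°C, avoid the fat layer, and promptly heat an aliquot in sample buffer.

Collection timing is the next possibility, since phospho-STAT5 falls within hours of pup removal. Keep litters with their dams until harvest and freeze the glands immediately. Detection could also be at fault, so use an antibody against pTyr694/699, with 5% BSA in TBST for blocking.

One blot should separate these explanations. Run an old lysate, a new lysate with inhibitors, and a positive control such as prolactin-treated T47D cells. Recovery in the new lysate confirms the buffer problem, a blank positive control implicates detection, and signal only in the positive control points to tissue handling. In that case, try lysing directly in hot SDS buffer. If you have only fixed tissue left, staining for nuclear phospho-STAT5 will still let you compare genotypes.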